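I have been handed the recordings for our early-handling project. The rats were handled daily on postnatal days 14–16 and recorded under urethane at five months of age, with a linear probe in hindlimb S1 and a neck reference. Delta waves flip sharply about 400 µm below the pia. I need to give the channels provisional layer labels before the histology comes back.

Days 14–16 caught my eye. In rats recorded at that age, middle-layer synaptic currents are immature, so delta reverses gradually around 750–900 µm and is most negative in layer VI, despite adult-like layer thickness. Adult landmarks would mislead me there. But those days were only when these animals were handled. They were recorded at five months, with mature cortex, and the sharp flip sits where I would expect it. I will label the reversal as layers II–III and the largest negativity as layer V, then check the tracks as usual.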